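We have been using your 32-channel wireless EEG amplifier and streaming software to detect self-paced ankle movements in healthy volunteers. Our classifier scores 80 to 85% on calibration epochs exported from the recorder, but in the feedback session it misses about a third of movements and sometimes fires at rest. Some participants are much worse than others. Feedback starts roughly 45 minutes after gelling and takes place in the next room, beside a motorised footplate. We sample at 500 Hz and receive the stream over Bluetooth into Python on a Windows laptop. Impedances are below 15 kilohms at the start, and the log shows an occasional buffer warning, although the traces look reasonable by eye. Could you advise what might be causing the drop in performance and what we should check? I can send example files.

The likeliest cause is a mismatch between calibration and live use. A score of 80 to 85% on epochs aligned to movement can easily become missed movements and false alarms when the classifier judges sliding windows several times a second. Those epochs also leave out most occasions when similar activity led to no movement. The room and buffer warnings also need checking, in this order:

1. Replay a continuous, held-out calibration recording through your live code, keeping the natural proportion of rest to movement. If performance drops, check that units, channel order, reference and causal filtering match training. Retrain on sliding windows with plenty of rest, validate by block, and require two or three consecutive detections, followed by a refractory period of about two seconds.
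2. Compare the samples Python received with the recorder's copy of the same feedback session, using sample counters if available. Gaps and growing delays are easy to miss by eye. If you find either, read the stream in its own thread, disable Windows Bluetooth and USB power saving, and keep the receiver nearby in clear view.
3. Record two minutes of rest in the calibration room, then beside the footplate with it unplugged, powered and moving. New spectral peaks suggest interference, so move the motor supply and cables away from the amplifier. If false detections follow plate movement, secure the leads and pause detection until the signal settles.
4. Recheck impedances just before feedback and add gel where needed. Gel normally lasts well beyond 45 minutes, but walking between rooms can shift the cap.

For your next session, I would calibrate in the feedback room immediately beforehand, through the same Python stream, with the foot on the powered plate. About 50 movements is a reasonable start, and this removes several differences at once. Variation between participants is normal, so set thresholds individually, judging them by detection rate and false alarms per minute against tibialis anterior EMG.

Please do send calibration and feedback files for one good and one poor participant, along with the buffer log, processing script and software version.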